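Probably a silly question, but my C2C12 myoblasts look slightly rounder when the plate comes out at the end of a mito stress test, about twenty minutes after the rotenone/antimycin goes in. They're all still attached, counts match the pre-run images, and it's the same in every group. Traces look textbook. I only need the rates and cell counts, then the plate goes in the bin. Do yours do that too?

Slight rounding is normal for C2C12s at that stage. They've had oligomycin, FCCP and then rotenone/antimycin, so they're relying on glycolysis for ATP, and energy-stressed cells often pull in their edges a little.

With the cells still attached, matching counts and textbook traces, there's nothing to change. Take your rates and counts and bin the plate.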